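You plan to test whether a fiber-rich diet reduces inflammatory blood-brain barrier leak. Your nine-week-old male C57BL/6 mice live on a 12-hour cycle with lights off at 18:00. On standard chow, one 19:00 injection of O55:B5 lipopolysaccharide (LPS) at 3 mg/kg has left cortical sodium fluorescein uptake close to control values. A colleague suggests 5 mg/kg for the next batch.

**1. Should you follow the suggestion?**

No. A single injection may have no dose that is both effective and reliably survivable. At 5 mg/kg, expect some leak but also deaths, which would leave you comparing diets among selected survivors.

**2. What should you do instead?**

Lower the dose to 2 mg/kg and give it intraperitoneally at 19:00 two days running, under red light, using the first day's weights. This can produce steady leak with almost no mortality. At 19:00 on day 3, inject 100 µL of 100 mg/mL fluorescein under the skin. Wait 45 minutes, anesthetize, take serum and perfuse. After correcting for dilutions, divide fluorescein per gram of cortex by fluorescein per microliter of serum.

**3. What must you establish before comparing diets?**

Show in a small cohort that the mice survive and that uptake exceeds that of matched vehicle controls, tracking weight and humane endpoints throughout. The dosing evidence comes from one laboratory, and experience elsewhere is mixed. If uptake stays low, inspect the lighting, injection times and LPS thaw history first.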